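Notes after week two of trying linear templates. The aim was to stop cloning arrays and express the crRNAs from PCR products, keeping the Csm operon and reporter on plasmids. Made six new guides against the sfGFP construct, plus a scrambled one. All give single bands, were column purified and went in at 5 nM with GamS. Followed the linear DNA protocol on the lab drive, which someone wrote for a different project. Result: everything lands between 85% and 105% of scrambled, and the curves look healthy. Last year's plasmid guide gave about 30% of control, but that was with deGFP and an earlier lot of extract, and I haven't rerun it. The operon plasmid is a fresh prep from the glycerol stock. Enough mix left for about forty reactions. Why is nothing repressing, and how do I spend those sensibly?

My best bet is a shared design or protocol error, since six guides rarely all fail by chance, but without a positive control I can't yet blame the guides or the linear format. In order, I should check:

1. The templates, on paper. Spacers must be complementary to the sfGFP mRNA, with the right repeats, promoter and terminator. Some should target early sites, since late ones may not repress. If the borrowed protocol assumes T7, I need to supply that polymerase.
2. The timing. If that protocol adds the reporter after a pre-expression step, I'll drop the delay, since it can erase repression by some Csm complexes.
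3. The crRNA supply. Healthy curves from a plasmid reporter say nothing about linear DNA survival. Fresh GamS at about 3.5 µM, 250 to 500 bp flanks and more template should help.
4. The operon prep and extract. I'll sequence the plasmid and try last year's materials if any remain.

Then I'll spend 16 reactions on duplicates of these, adding all DNA at time zero:

1. Last year's plasmid guide and its control against deGFP test the machinery.
2. The same pair as PCR products at 5 nM tests the format.
3. That pair at 20 nM tests dose.
4. Linear deGFP with and without GamS tests protection.

If the plasmid guide fails, I troubleshoot the operon prep and extract. If only the linear version fails, I fix dose or protection. If both work, that points to the new guides, the sfGFP target or any pre-expression step I dropped.

That leaves 14 to retest all seven guides after the fix, and ten spare. If linear stays dead, I'll clone two guides near the 5' end.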